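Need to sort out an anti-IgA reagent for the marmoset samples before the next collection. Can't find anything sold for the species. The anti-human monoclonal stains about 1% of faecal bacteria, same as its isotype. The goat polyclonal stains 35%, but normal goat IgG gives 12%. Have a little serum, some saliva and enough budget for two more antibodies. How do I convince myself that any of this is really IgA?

The goat polyclonal is your best lead, but I'd want to see it recognise marmoset alpha chain and lose its staining when IgA is removed. The monoclonal probably doesn't cross-react, and you can't simply subtract 12% from 35%. I'd work in this order.

1. Reduce the background. Block with 5 to 10% normal goat serum if the antibody is directly labelled, spin out aggregates, and titrate from about 0.5 to 10 µg/ml. Match the control's concentration and fluorophore, and gate bacteria with a DNA dye.

2. Run a reducing Western of saliva, faecal supernatant and serum, with human IgA as a positive control. Expect alpha chain around 55 to 65 kDa. Bands near 25, 50 or 75 to 80 kDa suggest light chain, IgG, or IgM or secretory component respectively, though faecal IgA can be degraded.

3. Immunoprecipitate from saliva or faecal supernatant and send it for mass spectrometry, alongside a normal goat IgG pull-down. Enriched alpha chain, J chain and polymeric Ig receptor, with little IgM or IgG, is your strongest evidence and worth more than a second new antibody.

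4. Stain cultured gut bacteria, ideally from marmoset faeces. They carry no host IgA, so any signal reveals direct binding, which matters because goats make their own antibacterial antibodies. Then incubate them with filtered faecal supernatant, wash and stain. Signal should rise, and rise much less with IgA-depleted supernatant.

5. Preincubate the polyclonal with a 10 to 20-fold excess of purified human IgA. Faecal staining should fall towards background, while human IgG should have little effect.

Spend first on an affinity-purified, alpha-chain-specific anti-monkey IgA polyclonal. These are usually raised against macaque IgA, so ask for a trial aliquot. Keep the second purchase for an anti-human alpha chain F(ab')2 if background persists.

If validation runs late, collect anyway and freeze neat faecal aliquots at -80°C. Should the reagent also recognise other isotypes, you can still report immunoglobulin-coated bacteria.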